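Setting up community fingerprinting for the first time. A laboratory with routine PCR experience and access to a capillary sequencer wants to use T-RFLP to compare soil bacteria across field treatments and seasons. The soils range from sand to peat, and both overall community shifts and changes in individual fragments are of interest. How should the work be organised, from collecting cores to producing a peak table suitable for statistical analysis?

Use at least four independent plots per treatment, pooling five to ten cores per plot at a fixed depth each season. Transport cold, homogenise, record pH and moisture, and freeze at minus 80°C. Pilot sand and peat first, then randomise samples across batches, each with a blank and a reference soil.

Use one bead-beating soil kit throughout, with about 250 mg of soil, less for dry peat. If peat amplifies poorly, dilute tenfold or repurify. Amplify 5 to 10 ng with FAM-labelled 27F and 1492R, adding BSA, for 25 to 28 cycles. Pool triplicates, purify, and digest 100 to 200 ng with 10 units of MspI for three hours at 37°C. A separate HhaI digest adds resolution. Desalt, denature in formamide and run with LIZ 1200, reinjecting saturated samples at lower loading.

Export peak areas for roughly 50 to 800 bases. In T-REX or R, filter noise, align into bins about one base wide, check them against technical replicates, and convert to proportions, with one row per plot and date.

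Compare communities using Bray-Curtis distances and PERMANOVA, respecting repeated sampling of plots. Test individual fragments with mixed models and false discovery correction. One fragment can represent several taxa, so keep spare DNA, and choose 16S amplicon sequencing instead if identities are essential.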